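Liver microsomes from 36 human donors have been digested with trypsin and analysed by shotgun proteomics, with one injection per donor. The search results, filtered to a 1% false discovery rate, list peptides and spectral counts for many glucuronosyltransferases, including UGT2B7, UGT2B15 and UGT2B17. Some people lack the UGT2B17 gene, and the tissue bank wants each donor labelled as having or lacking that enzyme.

Consider how a peptide gets onto the list. An enzyme that is present is digested along its whole length, so its detectable peptides appear together and strongly. A donor without the gene can contribute only background, perhaps from carryover or misassigned spectra of relatives, although neither cause is proven. Such signal is weak and scattered, yet it can survive a 1% filter. Requiring two unique peptides can therefore pass true negatives, while requiring zero for absence may exclude nobody. The two sources differ in extent and strength, so measure both.

1. Shared peptides could come from relatives. Keep only those exclusive to UGT2B17, and map them onto the mature protein.
2. Undetectable sequence tells you nothing. Define the scorable region as the residues those peptides cover in at least one donor.
3. Calculate each donor's coverage as 100 × residues covered by exclusive peptides / scorable residues.
4. Peptides differ in detectability, so average the counts of the same non-overlapping exclusive peptides, spanning the region, in every donor.
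5. Plot coverage against that mean. Two sources should produce two groups, so put cutoffs in the gap, ideally with a known deletion donor marking background.
6. Call nearly complete, strong signal present and patchy, trace signal probably absent. Leave other combinations unresolved. Without clear positives and a gap, report abundance.
7. Poor runs also lose peptides, so repeat this for UGT2B7, which should stay steady.

The reasoning fails in tandem mass tag batches mixing positive and negative donors, because interference between channels can give negatives nearly full coverage. There, compare intensities with known negatives in the same batch.

In either design, genotype representative donors. The approach has unknown error rates, and proteomics cannot distinguish deletion from very low expression.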